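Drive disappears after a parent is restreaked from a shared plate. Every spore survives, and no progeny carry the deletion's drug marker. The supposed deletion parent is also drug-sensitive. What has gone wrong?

You have almost certainly picked up the wrong strain, most likely one that still carries the intact driver. That explains all three observations: the parent has no drug marker to pass on, and with the driver in both parents every spore gets the antidote and survives. A shared plate makes it easy to take a neighbouring or mislabelled patch, or a wild-type contaminant from a mixed one. Loss of the marker is much less likely, because a proper gene replacement is stable without selection.

Go back to the frozen deletion stock and streak for single colonies on nonselective medium, then replica plate to the drug with known resistant and sensitive controls. Check two or three resistant colonies by PCR across both cassette junctions and for absence of the gene, using locus-specific primers if it has close paralogues. Run the suspect isolate and the driver parent alongside. A wild-type band without cassette junctions in the suspect confirms that it is not your deletion strain.

If the frozen stock gives both resistant and sensitive colonies, purify a verified one and refreeze it. If it is entirely sensitive, plate a heavy inoculum on the drug to recover any rare correct cells, or try an older vial or resistant progeny from an earlier cross. Should resistant colonies still contain the gene, the cassette may be misintegrated or unstably maintained, or the strain may be diploid. Use an independent transformant or remake the deletion in that case.

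Confirm mating type and the other markers, then repeat the cross with both parents fresh from the freezer. Set aside results from crosses made since the restreak, and tell whoever else uses that plate. In future, patch each parent onto the drug on the day you set up a cross, so that a mix-up shows before you dissect anything.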